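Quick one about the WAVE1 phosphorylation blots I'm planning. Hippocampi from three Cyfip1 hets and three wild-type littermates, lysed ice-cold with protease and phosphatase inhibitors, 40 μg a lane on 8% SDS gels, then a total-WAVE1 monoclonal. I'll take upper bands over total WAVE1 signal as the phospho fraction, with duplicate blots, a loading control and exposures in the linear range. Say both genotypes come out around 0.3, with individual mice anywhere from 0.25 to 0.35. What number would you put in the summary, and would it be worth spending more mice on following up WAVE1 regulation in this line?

WAVE1's most vulnerable period comes before it meets your inhibitors. During dissection, the tissue loses ATP and depolarises within minutes, and calcium entry can promote dephosphorylation. That could lower the fraction in both genotypes. To hide a real difference, though, it would have to drive both to nearly the same floor. With prompt chilling and matched handling, and a substantial upper-band signal surviving in every mouse, I wouldn't assume that had happened. Once in cold inhibitor buffer and then SDS, the protein should change little.

The mobility shift also reports only those phosphorylation states that slow migration, so a change at one site could go unseen. This limits the wording without undermining the comparison, and treating a spare aliquot of lysate with phosphatase would confirm the band assignment without more animals.

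I'd put about 0.30 for each genotype in the summary, described as the slower-migrating fraction of WAVE1, with individual values spanning 0.25–0.35, three mice per group and no detectable difference. Average the duplicate blots within each mouse. Assuming an SD near 0.04, the 95% interval on the difference is roughly ±0.09, which argues against a large shift while leaving a modest one possible.

On that result, I wouldn't spend more mice on basal WAVE1 phosphorylation. Do read total WAVE1 against the loading control on the same blots, because reduced CYFIP1 can destabilise the WAVE complex and lower its abundance without changing your ratio. Further animals would need a separate reason, such as that finding or a specific hypothesis about stimulation.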